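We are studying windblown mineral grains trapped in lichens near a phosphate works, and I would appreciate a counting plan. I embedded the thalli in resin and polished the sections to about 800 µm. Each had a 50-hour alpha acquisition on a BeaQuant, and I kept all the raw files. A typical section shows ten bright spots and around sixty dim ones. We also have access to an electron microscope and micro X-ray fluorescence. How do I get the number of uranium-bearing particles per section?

Establish which spots emitted steadily before you count them. Your sections are well over 100 µm thick, so surface air pockets could account for some dim spots, probably through charge buildup and discharge. Dust can mimic particles too. Energy spectra are unreliable for separating them, pockets follow the section if you reposition it, and a brightness cutoff can discard real grains while keeping artifacts.

1. Export the timestamps for each spot, including the bright ones. Make 25 two-hour bins and plot the proportion of the spot's events in each. Do not trim the beginning as a warm-up period.

2. Classify the shapes, which is the step that matters most. Uranium gives a level trace. Air pockets typically rise over about 4–10 hours and then flatten. Dust and electronic artifacts typically start high and decline. Both kinds can jump irregularly. If short-lived nuclides are plausible, check whether a decline is exponential with the right half-life.

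3. Check departures from flatness with χ² = Σ(n − m)²/m, using raw bin counts n and their mean m. Combine bins until m is above five, and use the number of bins minus one as the degrees of freedom. With 25 bins, a steady source exceeds 36.4 about one time in twenty, so consider the shape as well. Flatness with few events is inconclusive.

4. Register the autoradiograph to an electron image and inspect bubbles and polishing pits. A climbing signal over a cavity is very probably false.

5. Map the elements at steady spots. Fluorescence can miss grains that autoradiography detects, so an unmatched spot may still be real.

6. If important spots remain doubtful, thin below 100 µm, blow the surface clean and measure again. Polishing will also remove some grains.

Give steady sources, probable artifacts and unresolved spots their own totals, and state the thickness. Your count covers only about the top 20 µm, from which uranium alphas escape.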